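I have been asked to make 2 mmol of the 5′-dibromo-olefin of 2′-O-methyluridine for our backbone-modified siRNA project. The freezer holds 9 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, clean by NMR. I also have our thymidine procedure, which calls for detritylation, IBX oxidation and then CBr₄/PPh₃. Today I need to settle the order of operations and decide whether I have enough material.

Copying the thymidine route could waste my stock. With this uridine, it tends to give a very polar product that heat and time will not convert. The uracil may be reacting with the aldehyde, although that is unproven. I should benzoylate N3 now, while the trityl still keeps the 5′-hydroxyl from being esterified.

I will use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature. After workup, I will detritylate for an hour with 3% trichloroacetic acid in dichloromethane and triethylsilane (3 equivalents), wash with bicarbonate and purify. I want to see no imide NH and a benzoyl carbonyl near 168–170 ppm.

Next comes IBX (2.5 equivalents) in acetonitrile for two hours, in a shielded 85 °C bath. The filtered, dried aldehyde goes into CBr₄ (2 equivalents) and PPh₃ (4), premixed in dichloromethane at 0 °C, for two hours at room temperature.

At roughly 35% overall, I need 5.7 mmol. That leaves plenty for a pilot, which I will run first.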